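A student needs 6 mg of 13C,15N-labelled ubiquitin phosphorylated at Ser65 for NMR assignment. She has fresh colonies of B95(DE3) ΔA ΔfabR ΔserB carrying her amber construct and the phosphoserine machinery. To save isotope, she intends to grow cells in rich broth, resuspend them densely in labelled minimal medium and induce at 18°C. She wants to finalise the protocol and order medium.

Grow the cells at low density directly in complete labelled medium, and express at 37°C.

**Question 1. Why should she drop her original plan?**

Her strain has no release factor 1. When phosphoserine incorporation fails, near-cognate tRNAs insert ordinary amino acids and translation continues. Dense, cool expression can therefore give an excellent yield of which as little as a tenth is phosphorylated. Phosphatase inhibitors cannot protect a phosphate that was never there.

**Question 2. How should she grow the culture?**

She should put about ten colonies into 25 mL of buffered, glucose-rich, non-inducing medium with 50 µg/mL ampicillin and 14 µg/mL chloramphenicol, and grow them overnight at 37°C to OD600 3–8. She then dilutes 1:100 into labelled Celtone complete, using 100 mL per 500 mL baffled flask, and shakes at 37°C and 200 rpm. Without concentrating the cells, she adds 1 mM IPTG at OD600 0.6–0.8. She cools towards 25°C only if solubility demands it.

**Question 3. How does she choose the scale and verify the product?**

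Support for these conditions is narrow and sites may differ, so she first runs unlabelled pilots in the same medium at 25, 30 and 37°C, sampling after several hours and overnight. She runs purified samples on Phos-tag beside unphosphorylated ubiquitin and calculates fraction = shifted intensity / (shifted + unshifted intensity). She ranks conditions by that fraction before yield.

Volume equals required mass / (purified yield per litre × fraction × further recovery). Assuming 10 mg/L, 0.8 and 0.75, she would order one litre of complete medium.

She rechecks the labelled batch by Phos-tag and mass spectrometry. Dephosphorylation leaves serine, 80 Da lighter, while misreading typically leaves another residue, such as glutamine. She should expect 10–20% unmodified protein and try ion exchange if it interferes.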